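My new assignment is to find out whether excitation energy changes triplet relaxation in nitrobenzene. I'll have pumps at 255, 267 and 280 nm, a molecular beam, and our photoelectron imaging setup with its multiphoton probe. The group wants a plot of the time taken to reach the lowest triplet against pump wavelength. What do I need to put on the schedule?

I need to pair every pump wavelength with broadband transient absorption at that same wavelength. At 267 nm, imaging misses a roughly 5 ps step seen in solution, so I could mistake three featureless traces for three immeasurably fast relaxations.

I'll use about 10 mM in hexane and isopropanol, probing 340–750 nm. At 267 nm I expect short-wavelength absorption to decay as long-wavelength absorption rises. The other two pumps need their own checks.

Theory points toward T2 feeding T1, though I can't exclude settling within T1. Wherever bands slide or narrow, I'll try cooling first. Where an extra decay and rise match with fixed shapes, I'll favor an intermediate and calculate its ionization channels. Where nothing extra turns up, fast decay stays on the table. Extreme ultraviolet probing might not recover this step, so I'll pursue it only if both spectra and calculation indicate an unreachable state.

I'll plot the picosecond times by solvent, without presenting them as gas-phase values, and use the beam for the early singlet dynamics.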